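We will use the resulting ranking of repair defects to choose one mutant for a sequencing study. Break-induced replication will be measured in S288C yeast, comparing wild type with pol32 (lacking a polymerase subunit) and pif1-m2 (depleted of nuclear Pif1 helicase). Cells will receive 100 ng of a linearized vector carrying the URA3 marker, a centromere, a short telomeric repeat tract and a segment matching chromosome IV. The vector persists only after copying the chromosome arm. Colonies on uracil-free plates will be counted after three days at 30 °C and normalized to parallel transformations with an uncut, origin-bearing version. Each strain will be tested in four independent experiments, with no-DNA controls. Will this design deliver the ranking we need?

Every value in the ranking is a ratio, so the uncut vector must report competence alone in all three strains. It has no break to repair, which is reassuring. It does still contain telomeric repeats, and one mutant is short of a helicase that works at telomeres. From those facts alone, I would have no grounds to expect the circle to fail.

Yet experimental results indicate that it can. A circle retaining the repeat tract may yield no pif1-m2 colonies, even when those cells accept a plain centromeric plasmid. Support for this is thin, and the tract's role remains unproven, but the consequence is serious. With few control colonies the mutant looks falsely proficient, and with none it cannot be ranked. Heavier plating is unlikely to rescue it.

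The design therefore cannot be relied on as written. Use 100 ng of a repeat-free URA3 CEN/ARS plasmid as the control for every strain, wild type included, and inspect its raw counts before taking ratios. I am reasonably confident that this will give a usable comparison.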